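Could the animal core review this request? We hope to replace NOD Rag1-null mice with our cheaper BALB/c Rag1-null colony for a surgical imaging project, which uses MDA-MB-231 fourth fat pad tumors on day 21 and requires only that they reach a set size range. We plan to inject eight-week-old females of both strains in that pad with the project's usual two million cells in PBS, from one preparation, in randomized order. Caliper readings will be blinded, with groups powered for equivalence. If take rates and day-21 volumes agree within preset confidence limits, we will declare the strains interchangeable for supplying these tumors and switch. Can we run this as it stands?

I would expect two million MDA-MB-231 cells to form fat pad tumors in either strain, since both lack mature B and T cells. If the BALB/c mice did worse, the likeliest cause would be innate immunity. NOD mice have weaker natural killer activity, lack complement C5, and carry a SIRPα variant that binds human CD47 especially well, restraining macrophages. BALB/c hosts could therefore clear more of the inoculum and give fewer or smaller tumors, particularly without Matrigel. That is plausible, but it would show up directly in take rate and day-21 volume, which are what this comparison measures. It could produce a negative answer without making the test misleading.

So I turn to whether the strains could pass and the switch still be wrong. Tumors of equal size might differ in macrophage content, vasculature or metastasis. Those differences would matter for a study of immune therapy or spread, but the stated requirement is size on day 21, and the claim is limited to supplying such tumors. Later divergence in growth falls outside that use as well.

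Could the agreement itself be an artifact? One cell preparation and randomized order keep declining viability from favoring a strain, while blinding protects the caliper readings. Age and sex are matched, and the site, dose and vehicle are the project's own, so even if this dose masks a difference in host resistance, it should also mask it in routine use. Powering for equivalence with preset limits prevents a noisy, nonsignificant result from being mistaken for sameness.

I cannot say in advance that the strains will match, but I am confident that this design tests the decision being made. Yes, run it as it stands, and switch if the criteria are met.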